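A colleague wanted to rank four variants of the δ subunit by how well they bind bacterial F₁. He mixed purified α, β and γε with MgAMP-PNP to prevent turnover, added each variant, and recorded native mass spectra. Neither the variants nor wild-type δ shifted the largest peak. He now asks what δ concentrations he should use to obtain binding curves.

Before titrating, he should establish that δ has a complete ring to bind, since it appears to need one. Reconstitution in AMP-PNP can leave α₂β₂γε as the largest product, and extra δ is unlikely to help.

He should compare his peak with M(γε) + 3[M(α) + M(β)]. A deficit near 110 kDa indicates one missing pair. This behaviour is not seen consistently across labs, so he should test ADP and ATPγS beside AMP-PNP, with ATP and nucleotide-free controls measured identically. He can then rank the variants in a condition that demonstrably gives α₃β₃γε.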